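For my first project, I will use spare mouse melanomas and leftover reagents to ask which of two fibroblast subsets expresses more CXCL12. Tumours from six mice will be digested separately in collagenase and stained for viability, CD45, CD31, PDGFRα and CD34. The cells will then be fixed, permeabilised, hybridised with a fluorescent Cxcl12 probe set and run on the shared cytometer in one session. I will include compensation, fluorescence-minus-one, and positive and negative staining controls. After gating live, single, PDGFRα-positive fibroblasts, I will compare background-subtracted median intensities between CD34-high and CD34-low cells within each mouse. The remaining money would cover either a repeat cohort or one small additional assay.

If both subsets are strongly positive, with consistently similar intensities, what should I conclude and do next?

Similar intensities would be a real answer, provided the measurement had room to show a difference. A shortage of leftover probe is one concern, but both subsets share a tube, so scarce probe should dim them roughly in proportion, and strong staining argues against serious depletion. Detector saturation would be visible as events piled at the top of the scale. Your controls address background and spillover, while comparing within each mouse removes much of the variation in digestion and staining. Digestion could still alter transcripts, although it seems unlikely to erase a large difference consistently in six tumours.

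You could therefore reasonably conclude that the recovered CD34-high and CD34-low fibroblasts contain similar amounts of Cxcl12 RNA per cell. The confidence interval around the six paired ratios would show how large a difference remains plausible.

What stays open is how much CXCL12 they make. When a transcript is plentiful, output may depend more on the cell's capacity to translate and secrete it, and CXCL12 shares that machinery with collagen and other exported proteins. Two fibroblast states could thus carry equal RNA and release different amounts of chemokine. I cannot say whether yours do, but another cohort measured the same way would only sharpen the RNA estimate. Intracellular antibody staining would also be ambiguous, since a cell that exports quickly may retain little.

Report comparable transcript levels and spend the remainder on a small CXCL12 ELISA. Because hybridisation uses fixed cells, freeze a viable portion of each digest beforehand. Sort the two subsets from those portions, culture equal numbers overnight in small, equal volumes, and compare secreted protein per viable cell within each mouse.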